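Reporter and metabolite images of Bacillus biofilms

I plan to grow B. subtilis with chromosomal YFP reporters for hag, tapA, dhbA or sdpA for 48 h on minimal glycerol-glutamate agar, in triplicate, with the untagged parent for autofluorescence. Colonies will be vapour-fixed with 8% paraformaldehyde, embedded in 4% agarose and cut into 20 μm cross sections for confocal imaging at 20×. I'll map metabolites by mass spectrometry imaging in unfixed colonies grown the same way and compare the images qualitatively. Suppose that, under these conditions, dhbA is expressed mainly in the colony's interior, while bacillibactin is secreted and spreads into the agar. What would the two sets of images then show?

The two images depend on rather different distances. YFP stays in the cells that made it, within a colony roughly a few hundred micrometres thick, which 20 μm sections at 20× can readily resolve into layers. Bacillibactin is about 0.9 kDa, with a rough diffusion coefficient in agar of 3 × 10⁻⁶ cm²/s. It can therefore cross the colony's thickness in minutes and spread several millimetres to a centimetre in a day, although uptake will shorten that range.

I did consider whether low oxygen could hide interior YFP, since respiration can deplete oxygen within roughly 50 to 100 μm of the surface. However, chromophore maturation needs little oxygen and takes tens of minutes to a few hours. Fixation stops respiration, and embedding and sectioning expose the cells to air, so interior protein has ample opportunity to mature. Some signal may be lost to fixation, but erasing the pattern is unlikely, and your untagged parent establishes the background.

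Variation between colonies could also matter, because the two methods use different specimens. Wrinkles and local patches may shift by tens to hundreds of micrometres, which would defeat a point-by-point overlay. To upset your qualitative comparison, though, the main expression zone would have to change between identically grown colonies. That is unlikely when the same nutrient and oxygen gradients shape them, and your triplicates would reveal it.

You should see dhbA-YFP concentrated in the interior of the sections, with a broader, smoother bacillibactin signal across the colony's footprint and out into the surrounding agar. The other reporters will mark their own populations, whose positions do not follow from your supposition. The partial mismatch is what local production followed by secretion predicts: stable YFP records where the promoter has been active, while mass spectrometry shows where the product has ended up.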